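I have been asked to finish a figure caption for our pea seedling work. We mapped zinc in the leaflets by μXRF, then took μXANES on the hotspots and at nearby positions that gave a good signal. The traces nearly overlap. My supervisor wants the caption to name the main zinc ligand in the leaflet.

"Gave a good signal" worries me. Those positions may also be fairly rich in zinc, so the overlap cannot speak for dilute tissue, where most of the metal might sit with a different ligand. More such positions would repeat the bias. I need bulk XANES on matched leaflets, kept frozen, fitted with the same standards and calibration as the hotspots. I will compare those two fits and name the leaflet's main ligand from the bulk. For now, my caption will give each position's loading and speciation and leave the whole leaflet undetermined.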